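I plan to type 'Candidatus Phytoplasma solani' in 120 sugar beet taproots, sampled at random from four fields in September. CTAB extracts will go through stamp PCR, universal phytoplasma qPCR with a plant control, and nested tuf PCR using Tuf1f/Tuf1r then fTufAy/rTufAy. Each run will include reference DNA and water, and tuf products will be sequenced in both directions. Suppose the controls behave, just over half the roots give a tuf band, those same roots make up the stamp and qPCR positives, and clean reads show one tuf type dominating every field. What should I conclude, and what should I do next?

My first concern with a single dominant type is carryover, since nested PCR amplifies stray product readily and my reference DNA is itself a possible source. But the water controls are clean, and the same roots are positive by stamp and by qPCR, which target other loci. Stray tuf amplicon would not reproduce that pattern. Genomic contamination of the extracts could, though it would have to reach half the roots while sparing the rest, which seems unlikely.

The tuf primers can also amplify related phytoplasmas, and beet can carry other bacteria, including Arsenophonus. A band alone would therefore be ambiguous, but clean reads in both directions that match 'Ca. P. solani', backed by stamp, settle the identity. If my primers were missing a divergent phytoplasma in otherwise negative roots, I would expect universal qPCR positives without tuf bands, and I have none.

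CTAB extraction can bring along polysaccharides and phenolics that inhibit PCR. The plant control argues against serious inhibition, and agreement between assays of differing sensitivity suggests that few samples sit near the detection limit. I could still miss very low or patchy infections, so my figure describes detectable infection in September. Direct sequencing could likewise hide a minor variant within a root, but that would not change which type dominates. The real limit is that tuf is conserved, so one type may contain several strains and cannot establish a common source or vector.

I will conclude, with good confidence, that 'Ca. P. solani' is detectable in just over half the sampled roots and that one tuf type predominates in these four fields. Nothing here calls for repeat extractions or extra controls. I will assign the type by alignment with reference sequences, report prevalence with confidence intervals and type counts for each field, deposit representative sequences, and write it up as planned.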